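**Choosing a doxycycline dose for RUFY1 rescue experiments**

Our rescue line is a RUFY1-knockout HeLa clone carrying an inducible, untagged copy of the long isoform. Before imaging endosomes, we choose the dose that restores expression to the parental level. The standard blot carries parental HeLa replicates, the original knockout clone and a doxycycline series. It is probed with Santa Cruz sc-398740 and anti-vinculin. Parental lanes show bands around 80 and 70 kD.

1. **Match expression using only the 80 kD band.** The 70 kD band that this antibody detects in HeLa survives RUFY1 depletion and is non-specific, despite running where the short isoform should. Counting it inflates the parental target. If the two parental bands were equally bright, matching the induced band to their sum would give twice the intended expression. Summing in every lane also misleads, since even the knockout would appear half rescued.

2. **Inspect the original knockout lane.** The upper band should be absent and the lower one retained. The evidence for this pattern is limited, so repeat the check with each antibody lot. Uninduced rescue cells are a poor substitute because the promoter may leak.

3. **Place the boxes clear of the lower band.** In the measurement box it adds false signal, and in the background box it causes oversubtraction. If the bands merge, repeat with a longer run.

4. **Calculate S = area × (band mean − background mean).** This removes the membrane's own signal. Use an exposure in the linear range with bands bright on dark, and measure vinculin likewise.

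5. **Divide S₈₀ by the vinculin signal, then by the mean parental ratio on that blot.** The first division corrects for loading, and the second sets the target to one.

6. **Put the knockout lane through the same calculation.** It should read near zero. A substantial value suggests that the box includes non-specific signal or that the clone still makes RUFY1, and either needs resolving first.

7. **Choose the dose that reads closest to one.** Record it as matching parental long-isoform RUFY1. Do not record it as matching total RUFY1, because parental cells may have a little short isoform beneath the cross-reacting band. Measuring that requires an antibody validated for both forms.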